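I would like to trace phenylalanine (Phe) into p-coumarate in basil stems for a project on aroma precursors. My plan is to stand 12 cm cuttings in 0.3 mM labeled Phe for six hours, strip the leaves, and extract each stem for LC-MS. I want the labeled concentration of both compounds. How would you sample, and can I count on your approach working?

Measure the profile along the stem before you choose which tissue to extract. In four-week-old Arabidopsis Col-0 stems cut just above the rosette, your feed makes both labeled compounds roughly twenty to thirty times more concentrated in the lowest 2 cm. If basil behaves similarly, whole-stem extracts will blend strongly and weakly labeled tissue.

Feed three replicate sets at your intended dose and duration. Rinse them, divide them into consecutive 2 cm pieces, and measure labeled and unlabeled Phe and p-coumarate at each position. Add briefly dipped, rinsed cuttings to measure carryover, and repeat with better rinsing if their signal is high.

Is sampling the base sure to help? No. The gradient has not been established in basil, so it is something to check for. The profile will tell you whether there is one, though it cannot tell you the cause.

If labeling is even and well above carryover, use one calibration range. If it falls sharply, analyze and calibrate the segments separately, and take the base for your strongest signal.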